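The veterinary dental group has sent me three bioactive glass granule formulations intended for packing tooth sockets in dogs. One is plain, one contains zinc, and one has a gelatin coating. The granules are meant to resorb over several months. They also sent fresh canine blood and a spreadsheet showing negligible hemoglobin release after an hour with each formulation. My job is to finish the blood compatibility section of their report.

These granules work by reacting with the fluid around them, and they will sit in a socket far longer than an hour. The spreadsheet catches only the start of that chemistry. With reactive materials, lysis can stay near zero for one formulation and climb to tens of percent for another by the next day. I cannot yet call these harmless or equivalent.

What I most need is a 24-hour measurement beside a fresh one-hour measurement.

1. I will make separate triplicate tubes for each glass and duration, using several dogs if possible. I will try 90 mg of granules in 0.9 mL of 1% washed cells in sterile phosphate-buffered saline, although that loading is unvalidated.
2. Each duration gets its own saline control, water-lysed control and granule blanks without cells. Otherwise I would count overnight cell deterioration and glass dust as damage.
3. After incubation at 37 °C, I will spin out the cells and then clear the supernatant with another spin.
4. My signal, A, will be absorbance at 541 nm minus absorbance at 700 nm, with the corresponding blank removed.
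5. I will convert it to a percentage as 100 × (A_glass − A_saline)/(A_water − A_saline), always using controls incubated equally long.

If the saline tubes redden overnight, I need fresher blood. If every glass lyses nearly everything, I will lower the loading or try eight hours. I will also measure pH and leave granules in dilute lysate for a day, since a glass that binds or degrades hemoglobin would look falsely gentle.

My section will show both times and compare formulations at 24 hours, noting that the 2% and 5% limits were set for short assays. The evidence for late divergence is slim and concerns a different material, so these tubes are my check on whether it applies. Without plasma or fluid turnover, they probably overstate what a socket would experience.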